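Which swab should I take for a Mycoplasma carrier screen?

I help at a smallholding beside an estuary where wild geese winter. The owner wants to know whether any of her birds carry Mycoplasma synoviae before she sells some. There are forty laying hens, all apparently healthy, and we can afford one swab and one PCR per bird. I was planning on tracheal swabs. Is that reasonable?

Yes, take tracheal swabs. Airway sampling falls short when you are looking for carriers among healthy wild geese. Like farmed geese, they carry their mycoplasmas mainly around the cloaca, so throat swabs miss most of them and the cloaca is the place to sample.

Your birds are chickens, however, and M. synoviae lives in their airways. Having geese nearby does not change that, and cloacal swabs would find far fewer of your carriers. Sample each trachea, run the M. synoviae PCR, and report positives out of hens tested.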